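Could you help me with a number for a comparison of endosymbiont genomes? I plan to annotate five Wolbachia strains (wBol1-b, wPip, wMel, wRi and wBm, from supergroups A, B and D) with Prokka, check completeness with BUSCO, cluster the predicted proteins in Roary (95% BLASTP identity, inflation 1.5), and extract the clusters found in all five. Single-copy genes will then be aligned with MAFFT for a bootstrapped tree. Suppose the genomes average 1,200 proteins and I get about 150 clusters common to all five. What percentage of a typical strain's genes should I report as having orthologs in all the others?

The arithmetic gives me 150 out of 1,200, or 12.5%, but I need to check whether these clusters correspond to orthologs. That would be a remarkably small shared set for intracellular bacteria that all need ribosomes, replication machinery and central metabolism.

My main concern is the 95% identity threshold. Roary is designed for closely related isolates, whereas these strains span three supergroups. Within a supergroup, as with wMel and wRi or wPip and wBol1-b, most orthologs should pass. Between supergroups, I would expect typical protein identities of roughly 80 to 93%, especially with the nematode symbiont wBm included. The cutoff therefore lies above the identity of most true orthologs, and a family only needs to split once to disappear from the core. This is easily enough to cause a severalfold undercount. Adjusting inflation cannot restore matches already discarded.

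Could real gene loss or incomplete assemblies explain the number instead? The reduced wBm genome does limit the core, but it still has roughly 800 intact genes, mostly conserved ones. Getting down to 150 would require hundreds of housekeeping genes to be missing, which BUSCO would expose. Good BUSCO scores, however, would not validate the clustering.

So I would not report 12.5% as the proportion with orthologs. It describes only the families conserved enough to cluster at 95% identity. My rough expectation is 600 to 700 shared families, or about 50 to 60% of a typical strain's genes, but the reportable figure needs a rerun. I would use OrthoFinder or OrthoMCL, or check for a plateau as Roary's threshold is lowered towards 70%, and examine apparent absences with tBLASTn. Then I would divide each strain's number of genes in shared families by its own protein count and build the tree from the revised single-copy set.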